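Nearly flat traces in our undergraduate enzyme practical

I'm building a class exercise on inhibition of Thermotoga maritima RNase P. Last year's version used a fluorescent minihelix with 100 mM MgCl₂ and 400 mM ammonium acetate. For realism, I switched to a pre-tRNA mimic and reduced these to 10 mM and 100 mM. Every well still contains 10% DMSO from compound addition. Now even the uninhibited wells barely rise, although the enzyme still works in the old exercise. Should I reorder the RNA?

Traces like these can arise when a solvent level that was harmless in one assay follows the enzyme into another. With a minihelix and lots of magnesium and salt, bacterial RNase P may handle 30% DMSO. With a pre-tRNA mimic in leaner buffer, the ceiling can be around 2%. Weaker RNA folding or substrate binding might explain this, but the cause is unproven, and your enzyme's limit could differ. Since all your wells contain DMSO, your plate cannot reveal its effect.

Hold the order and set up the new reaction at 0, 0.5, 1, 2, 5 and 10% DMSO. If the zero well is also flat, investigate the RNA and buffer. If it recovers, choose a percentage that keeps essentially the same starting slope.

Your highest dose is then stock concentration × percentage / 100, so a 20 mM stock at 1% gives 200 µM. For more, use stronger stocks or dissolve fresh powder in PEG 200, testing solubility and rates up to 10% final. Verify cleavage on a denaturing gel, and have students read within the linear phase with both vehicle and solvent-free wells.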